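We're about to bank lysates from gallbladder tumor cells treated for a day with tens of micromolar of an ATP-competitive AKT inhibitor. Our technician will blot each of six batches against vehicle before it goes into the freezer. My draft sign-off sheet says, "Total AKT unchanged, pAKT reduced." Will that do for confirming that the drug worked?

Both requirements could fail good batches. Capivasertib used this way in gallbladder cancer cells lowers total AKT signal and raises pAKT while downstream signaling falls.

Check your own drug in roughly three independent vehicle-controlled pilots, tracking viability. Measure total AKT, pAKT, pS6 and pGSK3β relative to actin, and use the treated-to-vehicle ratios to set limits and pAKT's expected direction.

For your first version of the sheet, write: "Accept when actin is even and both pS6 and pGSK3β are below vehicle. Total AKT can be lower or unchanged."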